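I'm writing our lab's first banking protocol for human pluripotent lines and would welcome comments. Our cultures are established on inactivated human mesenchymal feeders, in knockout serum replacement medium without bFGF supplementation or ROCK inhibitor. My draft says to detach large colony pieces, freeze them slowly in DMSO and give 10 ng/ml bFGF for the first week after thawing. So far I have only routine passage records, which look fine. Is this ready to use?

I would revise two instructions, both borrowed from other culture systems.

First, replace the large pieces with an Accutase single-cell suspension. Most isolated cells will die, yet on human mesenchymal feeders the survivors can outnumber the colonies you would get from collagenase clumps, even without ROCK inhibitor. After a PBS wash, digest at 37°C with 1 ml per well of a six-well plate until gentle pipetting separates the cells. Dilute in about 4 ml of medium, remove aggregates with a strainer and count. Centrifuge for five minutes at roughly 200 × g, then freeze each well in its own vial.

Second, delete the bFGF. On these feeders it depresses recovery, and higher doses do more harm.

The size of the benefit is uncertain, and long-term quality is not established. Before adopting the protocol, freeze sister wells both ways and seed three fresh feeder wells per method with a twelfth of a vial each. About twelve days later, multiply the mean count of undifferentiated, alkaline phosphatase-positive colonies by twelve to compare yields. Make post-thaw karyotyping and pluripotency staining mandatory.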